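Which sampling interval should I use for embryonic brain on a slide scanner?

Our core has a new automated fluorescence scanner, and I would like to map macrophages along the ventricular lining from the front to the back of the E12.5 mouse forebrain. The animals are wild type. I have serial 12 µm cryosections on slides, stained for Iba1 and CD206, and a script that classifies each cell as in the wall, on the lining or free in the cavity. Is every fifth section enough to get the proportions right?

Even scanning every section would give the wrong proportions. Most macrophages in the living ventricle cling to the lining, where no tissue encloses them. With cryosections on slides, they detach and gather on the glass. Your script will therefore find too few on the lining and call displaced cells free. Your existing slides remain useful for cells within the wall.

For the other two classes, start with new embryos and secure the cells in gel before staining, which keeps their distribution close to that in vivo.

First, embed the fixed brain in agarose, leaving its ventricles closed, and make vibratome slices of around 500 µm. Keep them in order for your map.

Next comes the essential part. Gently drip more agarose onto each slice, with minimal moving or rinsing beforehand. The original block surrounds the brain but does not protect the lumen you have just cut open. Add a coverslip and remove it once the gel is firm. Skipping this and staining the slices bare leaves some stretches populated and others almost empty, which would ruin a map.

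Then stain the encased slices for Iba1 and CD206, with ZO-1 to trace the lining. Work out conditions on spare tissue. Sensible first choices are 4% paraformaldehyde, 2–3% low-melting agarose at about 37°C, and antibody incubations of one to three days.

Finally, swap the scanner for a confocal. Take stacks away from the cut surfaces, at depths where a plot of intensity shows uniform labeling. Report attached cells per area of lining, wall cells per volume, and free cells as their own tally. Match ages tightly, because surface density drops steeply by E13.5.

This technique has had little validation, and Iba1-based counts and deeper regions need checking separately. Look for clumps, stripped stretches and cells on the glass. If you can borrow reporter embryos, compare the same fields before and after staining.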